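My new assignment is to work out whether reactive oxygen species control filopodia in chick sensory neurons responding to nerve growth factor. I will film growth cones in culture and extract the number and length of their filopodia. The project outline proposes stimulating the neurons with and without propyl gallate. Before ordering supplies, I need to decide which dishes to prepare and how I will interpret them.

I must put a catalase arm next to the antioxidant arm. Without it, I could not interpret a failure of propyl gallate to inhibit. In starved U2OS cells that compound actually adds filopodia, even though their response runs on H₂O₂ and catalase strongly blocks it. The same behavior has not been established in growth cones, so I will let a direct comparison choose my reagent.

That makes four sets of dishes. One stays unstimulated, and the other three receive nerve growth factor together with vehicle, propyl gallate, or catalase. I will also include a heat-inactivated catalase control, since the enzyme brings extra protein with it. Counts and lengths go in different columns, because a treatment can shift just one.

I will fix my decisions now. If the enzyme inhibits and propyl gallate does not, I will rewrite the outline around catalase. If they both inhibit, propyl gallate stays. If the response survives both, I will confirm that my catalase stops the effect of added H₂O₂ and then move on to testing intracellular ROS.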